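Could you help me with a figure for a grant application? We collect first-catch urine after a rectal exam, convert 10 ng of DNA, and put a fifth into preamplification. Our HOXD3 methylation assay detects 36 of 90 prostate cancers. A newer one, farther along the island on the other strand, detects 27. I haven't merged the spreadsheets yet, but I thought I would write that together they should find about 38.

A fifth of 10 ng holds only about 600 copies before losses, few from tumor. Your assays draw on different fragments and strands, so they should often find different men, despite the exam.

Start with independence: 36 + 27 − (36 × 27)/90 ≈ 52. Trim the gain modestly for shared shedding: 36 + 0.7 × (52 − 36) ≈ 47. Use 47 provisionally, and do the same calculation for controls, whose false positives will also mount. The 0.7 is weakly established, so merge the spreadsheets and check before submitting.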